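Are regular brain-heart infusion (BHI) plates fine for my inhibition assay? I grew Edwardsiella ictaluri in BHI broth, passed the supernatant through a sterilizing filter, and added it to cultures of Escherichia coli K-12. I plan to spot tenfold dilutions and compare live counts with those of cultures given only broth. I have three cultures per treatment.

Yes, use your regular plates. BHI agar becomes a concern when E. ictaluri is the organism being counted, since it can yield patches instead of discrete colonies unless catalase is added at 100 U/mL. Your filter removed those cells. You are counting only E. coli K-12, which readily forms colonies on unsupplemented BHI.

Spot both treatments on one batch of agar, incubate overnight at 37 °C, and pick a dilution with well-spaced colonies. For CFU/mL, multiply the average count by the dilution factor and divide by the millilitres spotted.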